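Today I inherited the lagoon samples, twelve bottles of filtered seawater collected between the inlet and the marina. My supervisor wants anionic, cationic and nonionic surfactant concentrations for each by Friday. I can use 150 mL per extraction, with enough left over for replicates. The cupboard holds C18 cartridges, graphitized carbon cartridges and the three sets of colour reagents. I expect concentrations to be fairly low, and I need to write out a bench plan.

The natural first move is to tip both eluates into one vial, gaining signal and halving the assays. But that would undo a separation I need. Anionics come mainly off C18 and cationics mainly off carbon, with nonionics off both. Even a small share of anionics depresses the cationic reading, probably by pairing with cationics so that the dye cannot bind, and a severalfold excess can erase it. Cationics also make nonionics read high with cobalt thiocyanate. I will keep the extracts apart until they are numbers.

First, I will run 150 mL through C18, collect what comes through, and load it onto carbon. I will elute each cartridge into its own vial with 8 mL of acetonitrile, dry it under nitrogen, and redissolve it in a measured 4 mL of ultrapure water.

Next, each extract gets all three assays, because some of each class can land on either cartridge. That takes 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, with procedural blanks for both cartridges. I will use ethyl violet with sodium sulfate for anionics, since methylene blue would need its own interference check.

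Then I will calculate C = D × (A − A_blank)/m for all six readings, where A is absorbance, m is the calibration slope and D is dilution beyond that of the standards. Each class in the lagoon is (C₁V₁ + C₂V₂)/150 mL, with V₁ and V₂ the redissolved volumes.

Finally, I will spike a replicate of each extract with cationic standard. If little comes back, masking probably remains, and a nondetect proves nothing. I will also distrust nonionic values from extracts with comparable cationics. Typical recoveries are known for only a few compounds, so I will measure mine with a mixed standard in salt water and describe the cationic results as probably low.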